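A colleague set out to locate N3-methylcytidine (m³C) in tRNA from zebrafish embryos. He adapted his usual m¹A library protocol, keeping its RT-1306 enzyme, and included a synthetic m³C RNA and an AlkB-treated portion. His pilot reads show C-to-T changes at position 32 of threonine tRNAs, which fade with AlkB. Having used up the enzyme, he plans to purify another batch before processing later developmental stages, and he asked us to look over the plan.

The pilot is encouraging, but he should try commercial ProtoScript II before purifying anything. RT-1306 was evolved for m¹A, which does not establish it as the best reader of m³C. Nor would the low fidelity of HIV-1 RT justify using that instead. Despite its M-MuLV ancestry, ProtoScript II traverses m³C well, tending to give fewer stops than HIV-1 RT and a little more mutation than either HIV enzyme.

He should use the accompanying buffer with 1 mM dNTPs and 10 mM DTT for an hour at 42 °C, followed for tRNA by 16 hours at 35 °C. Ligating the second adapter to the cDNA will keep stops countable.

Because the ranking has narrow support and could change with buffer optimization, he should score both protocols on his synthetic RNA, dividing mutated read-through reads by all reads reaching the site, including stops. He should then use one enzyme for every stage, retain the AlkB controls, and interpret changes in mutation rate as relative changes in methylation.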